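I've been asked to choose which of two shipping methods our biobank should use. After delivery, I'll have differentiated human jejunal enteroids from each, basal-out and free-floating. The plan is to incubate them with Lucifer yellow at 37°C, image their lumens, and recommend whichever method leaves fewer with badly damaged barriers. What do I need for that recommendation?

I could reject the better shipment by counting bright lumens, because intact enteroids like these accumulate the dye. Labs get differing results, so I'll check ours.

I'll load both shipments, wash three times in dye-free medium with calcium, note the bright fractions, and follow those lumens against background. Parallel loaded samples will get 2 mM EDTA for 30 minutes. If dye stays until EDTA releases it, I'll compare shipments by retention, which speaks only for bright enteroids. If samples kept in dye fill only after EDTA, I'll compare them by exclusion.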